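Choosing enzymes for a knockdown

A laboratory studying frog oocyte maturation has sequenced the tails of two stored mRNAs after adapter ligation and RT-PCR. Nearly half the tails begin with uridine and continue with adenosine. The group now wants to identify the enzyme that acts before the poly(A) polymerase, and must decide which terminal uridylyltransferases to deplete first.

The usual approach ranks candidate enzymes straight from the base profile, but that profile may come from the preparation. Ligation amplicons can greatly overstate uridine at the tail's start, and refiltering the reads cannot rule this out. Before depleting anything, prepare ribodepleted RNA-seq from oocytes at the same stage. For each mRNA, gather a few dozen reads crossing from UTR into tail, and calculate the fraction with uridine at each early position. Junction uridine can be real, so proceed if its location and frequency agree. Otherwise, the profile does not justify an enzyme search.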